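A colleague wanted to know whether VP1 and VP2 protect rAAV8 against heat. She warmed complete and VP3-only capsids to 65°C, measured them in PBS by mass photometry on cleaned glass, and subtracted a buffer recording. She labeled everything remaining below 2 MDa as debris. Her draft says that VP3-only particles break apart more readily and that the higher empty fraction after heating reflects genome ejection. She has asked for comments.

Withhold both claims and examine unbinding first. Heated complete capsids stick, whereas VP3-only capsids keep detaching, apparently generating false low-mass counts that buffer alone cannot produce. Restore negative masses and compute unbinding/(binding + unbinding) from mirrored capsid windows for both variants, heated and untreated. If the positive and negative low-mass spreads follow this fraction, suspect background, and require slower-sedimenting material before calling it debris. Check genome-sized peaks by nuclease digestion. The ejection claim needs verified empty-free stock or an internal standard, since preferential destruction of full capsids also enriches empties.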